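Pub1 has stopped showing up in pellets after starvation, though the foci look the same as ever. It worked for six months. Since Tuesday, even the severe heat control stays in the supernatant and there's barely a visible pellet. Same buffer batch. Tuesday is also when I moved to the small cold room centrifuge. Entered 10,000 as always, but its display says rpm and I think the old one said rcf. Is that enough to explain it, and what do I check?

Yes, that could well explain it. In a small rotor with a 6 to 8 cm radius, 10,000 rpm gives only about 6,700 to 9,000 g, and the timing and failed heat control both point to the spin. That drop is fairly modest, though, so confirm it directly.

Check the old machine's units, then switch the new one to rcf and enter 10,000. If it only takes rpm, use g = 1.118 × 10⁻⁵ × radius in cm × rpm², which gives about 11,300 rpm at 7 cm.

Split one heat-shocked lysate between the old machine and the corrected new one, matching time and temperature. If only the old one works, check that the new one reaches and holds speed. If neither does, check cell breakage and whether your clearing spin changed too.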